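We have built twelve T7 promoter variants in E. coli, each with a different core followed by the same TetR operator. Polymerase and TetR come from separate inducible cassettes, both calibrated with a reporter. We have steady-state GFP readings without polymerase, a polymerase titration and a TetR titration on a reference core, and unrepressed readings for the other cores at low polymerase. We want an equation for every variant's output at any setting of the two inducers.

Start with a promoter that is empty, polymerase-bound or repressor-bound. Give these states weights 1, x^m and (R/K_R)^n, where R is repressor level and drive x = T/K_A is polymerase level over the core's activation constant. Output is background β plus maximum α times the polymerase-bound fraction.

As R grows, that fraction vanishes, predicting β for every core. Real promoters level off higher, with an excess proportional to drive. A constant floor cannot describe this, so add a term:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

The term is empirical, and its mechanism is unsettled. It sits outside the fraction because leak keeps growing after activation saturates.

Without repressor, fit α, β, m and the reference K_A, leaving m free. The TetR transition gives K_R and n. Its plateau gives δ = (floor − β)/x, provided TetR is still rising there. Each remaining core needs only K_A, from its unrepressed reading, and any polymerase-free activity added to β. Changing the operator arrangement requires refitting K_R, n and δ.

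Finally, check another core and polymerase level under saturating TetR. Floor minus background against x should follow one line through the origin.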